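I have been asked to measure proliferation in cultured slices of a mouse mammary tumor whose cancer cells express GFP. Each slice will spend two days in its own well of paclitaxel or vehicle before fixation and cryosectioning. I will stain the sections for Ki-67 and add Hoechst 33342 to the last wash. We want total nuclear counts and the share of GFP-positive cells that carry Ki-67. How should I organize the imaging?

Hoechst in a tumor cryosection makes me check when the dye goes on. Given to a live slice to mark a delivery site, it spreads to all nuclei once the fixed section is wetted, so that pattern has to be photographed dry.

Mine goes on after sectioning, and I want it in every nucleus. There is no delivery map to lose. GFP is a protein fixed in place, so it will still identify the cancer cells in buffer. I will hydrate, stain and mount as usual, then capture all three channels together.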